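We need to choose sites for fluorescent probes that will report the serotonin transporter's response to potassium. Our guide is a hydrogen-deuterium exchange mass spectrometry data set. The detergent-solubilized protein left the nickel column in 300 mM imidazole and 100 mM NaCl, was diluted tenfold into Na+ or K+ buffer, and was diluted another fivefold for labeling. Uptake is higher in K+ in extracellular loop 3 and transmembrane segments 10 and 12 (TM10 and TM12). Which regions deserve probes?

A probe belongs where potassium itself changes the protein, so begin with what contributes to the measured uptake. For one peptide at one labeling time, write:

D(Na+) = U(Na+) + a

D(K+) = U(K+) + b

Here U is uptake without imidazole, and a and b are the changes imidazole causes in each state. Subtraction gives:

ΔD = [U(K+) − U(Na+)] + (b − a)

The bracket is what we want. Sharing an eluate makes the imidazole concentrations equal, but cancellation requires equal responses, b = a. Averaging more replicates leaves b − a intact, and a sodium-only control measures just a.

For this transporter, a is near zero, while b can be positive in TM1b, part of TM5 with loop 3, TM10, and TM12 with the C-terminal helix. All three candidates are therefore in question, although real potassium effects can occupy the same regions. The evidence is limited to one protein in detergent and gives no correction factor, so b − a must be measured.

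1. Divide eluate concentrations by the cumulative dilution. Imidazole was 30 mM during equilibration and 6 mM during labeling. Stray sodium was 10 mM and 2 mM.
2. Dialyze protein into each ion buffer with detergent and lipids unchanged, and verify ligand binding.
3. Label both preparations with and without imidazole restored to those levels, at matched pH.
4. Calculate ΔD with imidazole minus ΔD without it. The bracket drops out, leaving b − a.
5. Variances of independent means add, so this bias has standard error √Σ(s²/n), summed over the four conditions, each with n replicates and standard deviation s. Look for effects that clearly exceed their error at consecutive times.

Place probes only where ΔD persists without imidazole. A signal that disappears on dialysis and returns on add-back depends on the additive and gives no reason to build a construct.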